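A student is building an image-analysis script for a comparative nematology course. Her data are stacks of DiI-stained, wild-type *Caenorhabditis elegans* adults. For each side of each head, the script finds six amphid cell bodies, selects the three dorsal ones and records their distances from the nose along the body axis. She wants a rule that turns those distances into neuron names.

The rule follows from how the spots arise. Each neuron has a position and either takes up dye or does not. The image shows only the filling subset, so the kth spot from the nose is the kth member of that subset. Rank therefore determines identity whenever the subset's membership and order are known.

The number of spots does not establish membership. Removing a neuron from the back and adding one at the front preserves the count while changing the name at every rank. This is the danger when transferring a map between species. The dorsal trio of *Pristionchus pacificus* is most likely ADF, ASK, ADL, and naming it requires independent evidence such as ADL's axon route.

These stacks, however, come from wild-type adult *C. elegans*, for which membership and order are already established. No transfer is involved, and sorting is sufficient.

For each side, order the distances so that x₁ < x₂ < x₃. Assign ASK to x₁, ADL to x₂ and ASI to x₃. The script needs no axon tracing or second marker.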